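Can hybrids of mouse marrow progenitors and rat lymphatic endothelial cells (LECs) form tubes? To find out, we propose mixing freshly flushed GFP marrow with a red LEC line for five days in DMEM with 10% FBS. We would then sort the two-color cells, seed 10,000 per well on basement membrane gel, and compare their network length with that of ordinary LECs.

Fresh marrow and continuous serum both leave few cells to sort. The consequence follows from the yield: with N live red cells per well, double-positive fraction f and sorting recovery r, each tube assay requires 10,000 / (N × f × r) wells.

Differentiated marrow in BSA medium brings f to about 0.1 with one rat line, although other lines need testing. So grow marrow on fibronectin with CSF-1 for three days, then give adherent cells CSF-1 plus IL-4 for three, each at 10 ng/mL. Attach 50,000 with 50,000 LECs overnight in 10% FBS. After three DPBS rinses, give five days of serum-free, low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA.

Since yield depends on N × f, a percentage raised by LEC death gains nothing. Count live LECs and double-positive cells in both media, alongside LEC-only wells. Since f also includes any debris-eating macrophages, inspect 50–100 Hoechst-stained candidates against starved LECs.

If N × f increases and most candidates have multiple intact nuclei with cytoplasm-wide labels, scale up in BSA for the tube assay.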